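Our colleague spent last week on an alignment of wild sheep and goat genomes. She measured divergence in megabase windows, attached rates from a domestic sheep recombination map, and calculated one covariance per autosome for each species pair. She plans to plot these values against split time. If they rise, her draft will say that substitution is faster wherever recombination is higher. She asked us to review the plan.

**Review:** A rising line would not justify "wherever." It could come entirely from chromosome ends, where heavy recombination and GC-biased gene conversion may speed substitution. Nor should she assume that dropping the ends would merely flatten the line. It could slope downward instead.

She should inspect divergence along each autosome for terminal upturns that grow with split depth. Where they appear, she should drop the outer quarter on each side, recalculate the covariances, and repeat with nearby cutoffs. The slope against split time estimates twice the covariance of substitution rate with recombination. Her intervals should use shared resampled blocks, because all sheep–goat pairs span one node and are nearly duplicates.

If interior covariances are negative and grow more so, the draft should report slower substitution in higher-recombination interior windows, alongside the untrimmed result. Purifying selection would be a plausible but unproven explanation, and she should test whether exon density or GC content accounts for the trend. Other groups' results are mixed, so each autosome needs its own check.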